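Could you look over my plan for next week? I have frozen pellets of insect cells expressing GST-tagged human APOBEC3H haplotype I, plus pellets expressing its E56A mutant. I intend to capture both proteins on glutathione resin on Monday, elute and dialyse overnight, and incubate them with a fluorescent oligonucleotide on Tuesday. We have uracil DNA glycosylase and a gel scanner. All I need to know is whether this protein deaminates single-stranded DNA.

Drop the elution and run the assay on Monday, with the protein still on the beads. This fusion can lose all detectable activity when eluted, so a blank gel from your dialysed sample would leave your question unanswered. The cause is unknown, and you cannot count on faster elution or RNase to help. Bound enzyme also fades at 4°C, so have everything ready before you thaw the cells.

1. Capture both proteins in parallel. Wash with cold PBS containing 250 mM NaCl and 1% Triton X-100, then with the same buffer minus detergent.
2. Resuspend each resin as a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Straight away, pipette 18 µL portions with a wide-bore tip, remixing between tubes.
4. Add 2 µL of 1 µM fluorescent oligonucleotide whose only cytosine follows a thymine.
5. Start with two hours at 37°C, keeping the beads suspended.
6. Spin down, treat the supernatant with glycosylase and then alkali, and run a denaturing gel.
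7. Subtract background and calculate the fraction deaminated as product/(product + remaining substrate).

Your answer is yes if product appears with haplotype I but is absent from both the E56A tube and a tube without glycosylase. Also incubate a uracil-containing oligonucleotide with beads to confirm that you can recover and cleave the DNA. If the band is faint, use more or fresher beads, and try RNase A in a parallel tube, since RNA can inhibit APOBEC3H.

The elution loss is an unquantified observation for this one construct. You can check it by eluting part of your batch and testing equal amounts of bound and released protein. Should you later need soluble enzyme, try Strep-tagged protein from human cells, eluted with desthiobiotin.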